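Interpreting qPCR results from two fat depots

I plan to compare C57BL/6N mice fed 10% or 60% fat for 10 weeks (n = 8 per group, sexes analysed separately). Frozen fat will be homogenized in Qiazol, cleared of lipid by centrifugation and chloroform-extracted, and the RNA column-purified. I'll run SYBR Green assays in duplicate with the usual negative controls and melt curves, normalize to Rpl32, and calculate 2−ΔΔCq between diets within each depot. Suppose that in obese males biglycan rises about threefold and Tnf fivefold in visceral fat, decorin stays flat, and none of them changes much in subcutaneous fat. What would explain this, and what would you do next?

The ΔΔCq method measures each target relative to Rpl32, so a fall in Rpl32 would inflate all targets equally. Decorin stays flat in the same samples, however, and would have had to fall in step by coincidence. Reference drift is therefore an unlikely explanation for three- and fivefold rises.

The pattern suggests inflammation and selective matrix remodelling in visceral fat. Expanding, stressed adipocytes recruit Tnf-producing macrophages, while adipocytes and stromal cells make more biglycan. Subcutaneous fat usually tolerates expansion better. Biglycan could amplify inflammation through TLR2 and TLR4, but co-expression doesn't establish that.

Next, I would confirm biglycan protein, stain for crown-like macrophage clusters, and compare adipocyte and stromal-vascular fractions to locate the source.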